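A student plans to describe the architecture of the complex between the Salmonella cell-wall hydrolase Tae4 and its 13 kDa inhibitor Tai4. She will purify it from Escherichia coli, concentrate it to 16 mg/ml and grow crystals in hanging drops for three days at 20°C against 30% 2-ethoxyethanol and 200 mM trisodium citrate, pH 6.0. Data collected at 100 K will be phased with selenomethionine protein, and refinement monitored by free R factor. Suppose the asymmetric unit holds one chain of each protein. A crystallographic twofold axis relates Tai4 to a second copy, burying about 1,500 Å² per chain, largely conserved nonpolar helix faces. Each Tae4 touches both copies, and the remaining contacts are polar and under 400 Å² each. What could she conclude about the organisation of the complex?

Let's draw one Tae4 and one Tai4, then apply the twofold. We get two Tai4 chains in the middle and a Tae4 on either side. A symmetric assembly can sit on a crystallographic axis, so the asymmetric unit doesn't limit us to a heterodimer.

Could packing have manufactured that central dimer? We would need an accidental contact burying 1,500 Å², roughly a fifth of the surface of a 13 kDa protein, on helix faces that happen to be both nonpolar and conserved. That is very unlikely, especially as each Tae4 touches both copies. The other contacts, polar and under 400 Å², show us what ordinary packing looks like here.

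Could the preparation have forced it? Concentrating to 16 mg/ml favours association, and citrate salts proteins out, but neither explains conservation. Ethoxyethanol tends to weaken hydrophobic association, while pH 6.0 and three days at 20°C are mild. Selenomethionine is usually nearly isomorphous, and cooling to 100 K shrinks the lattice slightly. These might shift side chains or loops, but are far too small a disturbance to build this interface.

So she can conclude that the complex is very probably a 2:2 heterotetramer, with a central Tai4 homodimer binding two Tae4 molecules and both inhibitor subunits contributing to each binding site. Size-exclusion chromatography with multi-angle light scattering should confirm it in solution, giving about 26 kDa plus twice the mass of Tae4. Whether inhibition requires dimerisation is a separate question for interface mutants.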